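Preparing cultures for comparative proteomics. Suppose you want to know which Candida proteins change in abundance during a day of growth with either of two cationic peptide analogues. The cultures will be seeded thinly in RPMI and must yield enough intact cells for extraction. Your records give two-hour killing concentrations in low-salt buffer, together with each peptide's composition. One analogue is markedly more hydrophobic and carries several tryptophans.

Dose each analogue separately, because a shared salt correction can eliminate one harvest. A hydrophobic, salt-tolerant peptide may halt growth at its buffer killing concentration, since fewer cells, longer exposure and an easier endpoint offset the salt. A salt-sensitive relative may need about thirtyfold its own. Find the concentration suppressing metabolism by 90% under your culture conditions, then use one quarter to one half. For the tolerant peptide, this can fall below the buffer value. Evidence for these ratios is slim, so confirm partial growth and intact membranes before extraction.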